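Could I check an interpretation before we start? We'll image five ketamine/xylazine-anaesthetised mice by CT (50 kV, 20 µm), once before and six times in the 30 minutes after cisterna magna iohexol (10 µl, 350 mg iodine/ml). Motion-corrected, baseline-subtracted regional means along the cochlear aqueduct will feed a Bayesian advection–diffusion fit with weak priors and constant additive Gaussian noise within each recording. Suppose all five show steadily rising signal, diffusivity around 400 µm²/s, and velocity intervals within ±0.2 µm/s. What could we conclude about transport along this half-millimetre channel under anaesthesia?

The obvious reading is that iohexol moves along the aqueduct mainly by diffusion. Around 400 µm²/s is about right for a molecule that size in water, and it gives a diffusion time over 500 µm, L²/2D, of roughly five minutes. Flow at 0.2 µm/s would take about forty minutes to cover that distance, and the Péclet number, vL/D, is at most about 0.25.

What might undo that? I'd wonder about assuming constant noise, since iodine absorbs photons and the later, brighter measurements could be noisier. The fit would then trust those points too much. But this channel adds only a fraction of a millimetre of diluted contrast to a beam crossing the whole head, so photon counts, and hence noise, should change only modestly. Also, imperfect weighting mostly affects precision and interval width, with little tendency to pull velocity towards zero. For flow even to match diffusion, it would have to be about 0.8 µm/s, four times your outer limit, and have been missed in all five mice. Even doubling your intervals would leave the Péclet number at about 0.5 or less.

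So the first reading holds. You could conclude that, under ketamine/xylazine and during these 30 minutes, iohexol transport along the aqueduct is dominated by diffusion at close to its free rate, with any sustained net flow limited to about 0.2 µm/s in either direction.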